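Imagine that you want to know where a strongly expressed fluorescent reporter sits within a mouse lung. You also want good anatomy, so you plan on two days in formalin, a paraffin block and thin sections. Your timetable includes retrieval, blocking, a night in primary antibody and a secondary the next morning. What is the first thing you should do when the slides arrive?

Look for the reporter's own light before you add any antibody. Highly expressed fluorescent proteins can stay visible through this processing, so that overnight stain might only give you a brighter version of the same map. Remove the wax, rehydrate, mount with DAPI, and photograph your sample and a reporter-negative lung with the same settings.

Now, laboratories disagree on how well this works, and strong expression is no guarantee. Check your own setup against immunostaining. Then make direct imaging your first move, and hold back the next section to stain whenever the signal is faint, missing or questionable.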